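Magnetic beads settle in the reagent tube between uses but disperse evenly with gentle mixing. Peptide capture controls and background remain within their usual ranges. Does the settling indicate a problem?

No, that's normal. Magnetic beads are much denser than their storage buffer, so they settle on standing. Yours disperse evenly and your capture controls and background are in range, so carry on using them.

The only practical risk is dispensing unequal amounts as they settle, which a few habits will prevent:

1. Resuspend them just before use, by inverting or rotating until no sediment remains on the bottom.
2. Remix every minute or so while dispensing, or before each column if you're using a reservoir.
3. Store the tube upright and tightly capped at the recommended temperature, usually 2 to 8 °C, so that the beads stay covered. Avoid freezing them or letting them dry out, as either can cause permanent clumping.

I'd only try a fresh tube if you started seeing clumps that won't disperse, or if the controls began to drift.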